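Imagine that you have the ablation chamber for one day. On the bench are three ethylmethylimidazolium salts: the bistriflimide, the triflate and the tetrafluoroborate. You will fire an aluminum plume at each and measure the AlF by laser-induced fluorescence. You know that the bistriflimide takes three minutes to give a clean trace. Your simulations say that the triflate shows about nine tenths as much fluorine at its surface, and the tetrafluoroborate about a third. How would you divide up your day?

Most of you gave the extra hours to tetrafluoroborate. But it should roughly match the reference, while triflate will be at least ten times dimmer, with the very same CF₃ groups on display. Counting accessible atoms tells you little about what an anion does with aluminum. Perhaps triflate captures the metal, but that is unproven.

So write down a measured response, r, for each anion. With bistriflimide as one, start from 0.9–1.3 for tetrafluoroborate and 0.07–0.10 for triflate. If nobody has measured your anion, do a pilot, and be ready to fall more than tenfold short of the simulation.

Now turn that into time. Signal shot noise costs you a factor of 1/r, whereas dominant background costs 1/r². At 0.07, your three minutes become about forty minutes or ten hours. That is where your day goes.

Start triflate at high fluence, around 42 J/cm² at 532 nm, and keep returning to the reference at that same setting. Doing so also checks my ratios, which come from just one apparatus.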